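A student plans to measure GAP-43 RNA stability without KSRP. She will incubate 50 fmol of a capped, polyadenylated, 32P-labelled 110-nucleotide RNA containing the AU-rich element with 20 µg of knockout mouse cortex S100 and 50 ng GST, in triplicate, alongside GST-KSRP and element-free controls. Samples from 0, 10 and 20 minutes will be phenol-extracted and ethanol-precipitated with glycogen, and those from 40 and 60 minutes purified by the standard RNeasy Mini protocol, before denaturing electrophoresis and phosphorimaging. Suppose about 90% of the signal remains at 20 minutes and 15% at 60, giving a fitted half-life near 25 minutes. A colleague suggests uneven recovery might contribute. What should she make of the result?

I notice first that the purification changes partway through the time course, just where the signal collapses. If 90% remains at 20 minutes, first-order decay gives a half-life of roughly 130 minutes and predicts about 73% at 60 minutes. Reaching 15% needs a further fivefold loss. Could recovery differ that much?

Ordinary pellet losses would mostly cause modest scatter, and ethanol precipitation with glycogen recovers a 110-nucleotide RNA well. The standard RNeasy protocol, however, was designed for long cellular RNA. Its binding conditions retain molecules above roughly 200 nucleotides and largely let shorter ones, such as tRNA and 5S RNA, pass through. Her substrate falls in that poorly retained range. Even if the poly(A) tail is additional to the 110 nucleotides, a typical short tail leaves it below or near the cutoff, and deadenylation would lower recovery further. A fivefold loss is entirely plausible, and it would repeat across triplicates.

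I also wonder whether decay could really accelerate after a lag, since deadenylation can precede destruction of the RNA body. It could, but I would expect progressive shortening on the early gels, and a lag ending exactly at the change of method is the less likely explanation. A similar drop in the element-free control would point to the column, provided that RNA is of similar length.

She should discard the 25-minute half-life, because the late drop most likely reflects RNA lost through the column. The early points suggest a fairly stable RNA without KSRP, with a half-life probably well over an hour, although a 10% decline cannot define it precisely. She can confirm the loss by splitting a time-zero sample between both methods and counting the eluate and flow-through. She should then repeat the experiment with phenol extraction and precipitation throughout, adding a labelled recovery standard of distinguishable size with the stop solution.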